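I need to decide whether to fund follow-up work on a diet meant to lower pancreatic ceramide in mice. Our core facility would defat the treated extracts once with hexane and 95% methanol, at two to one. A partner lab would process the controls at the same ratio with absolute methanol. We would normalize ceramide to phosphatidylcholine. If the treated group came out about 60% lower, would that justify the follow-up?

Put both groups through the same solvent, methanol with 2% (v/v) water, before making any funding decision. In this pancreas partition, 5% water by itself lowers ceramide signal in the methanol by more than half compared with anhydrous methanol. A diet that did nothing could give your 60% drop. Dividing by phosphatidylcholine leaves the error intact, since that lipid stays mostly in the methanol.

Have both sites add deuterated ceramide before extraction and process some mice from each group. Partition dried extract from about 3 mg of tissue between 2 mL of hexane and 1 mL of the 2% mixture. Vortex three times for 30 seconds and centrifuge at 5,000 rpm for five minutes. This gives up about a quarter of the signal but curbs fat carryover.

On aliquots of one extract, compare 0% and 2% water, measuring ceramide, standard and triglyceride in both layers. Use the standard as a correction only if the ceramide-to-standard ratio holds constant. Fund the follow-up if the decrease persists with matched preparation.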